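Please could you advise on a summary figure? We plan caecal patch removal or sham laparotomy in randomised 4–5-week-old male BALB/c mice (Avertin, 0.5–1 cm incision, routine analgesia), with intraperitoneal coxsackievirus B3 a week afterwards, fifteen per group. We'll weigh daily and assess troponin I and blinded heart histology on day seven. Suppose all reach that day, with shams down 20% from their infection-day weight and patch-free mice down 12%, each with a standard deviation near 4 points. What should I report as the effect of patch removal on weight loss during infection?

If this figure turned out to be misleading despite a sound sham comparison, I would look first at the animals' condition on infection day. Shams control for anaesthesia, incision and analgesia, but not for recovery from surgery on the caecum itself. Patch-free mice could start lighter and still be catching up, which would make their subsequent loss look smaller.

To explain the whole result, that rebound would have to contribute eight percentage points, or roughly 1.5 g in a mouse of about 18 g, beyond anything happening in the shams. Young mice generally regain their postoperative loss within a few days of uncomplicated surgery, so a difference that large in the second week is unlikely. Lingering illness would more probably worsen their loss. Weights from surgery to infection will show whether both groups had resumed similar growth.

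The other possibility is that residual peritoneal inflammation changes how the injected virus takes hold. Both groups share Avertin irritation and laparotomy, so only the extra inflammation from resection matters. It would need to be substantially protective a week later, which I wouldn't assume after clean healing, though it is worth noting adhesions or abscesses at necropsy.

I would report that patch removal reduced day-seven weight loss by 8 percentage points relative to sham surgery, from 20% to 12% of infection-day weight. With fifteen per group and standard deviations of 4, the standard error of the difference is about 1.5 points, giving a 95% confidence interval of approximately 5 to 11 points. You can add that this is 40% less weight loss, but lead with the absolute difference. Show the daily curves and starting weights alongside it, and let troponin and histology speak separately to cardiac protection.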